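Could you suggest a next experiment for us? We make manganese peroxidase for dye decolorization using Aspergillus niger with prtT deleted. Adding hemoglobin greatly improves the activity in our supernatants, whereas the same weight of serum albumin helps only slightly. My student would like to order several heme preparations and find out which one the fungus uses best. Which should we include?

Try heme-free proteins before ordering. Albumin recovers little of hemoglobin's benefit, so it can falsely suggest heme shortage. Soy or milk can recover all of it, even in ΔprtT strains.

Compare 5 g/L soy protein and 7.5 g/L skim milk with no supplement and protein-matched, filtered hemoglobin, assaying daily for four days. Divide each protein's gain over unsupplemented cultures by hemoglobin's gain that day. Around one or more means added heme is unnecessary.

Hemin may achieve nothing, but reports conflict, so check a fresh solution in your strain, alone and with protein.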